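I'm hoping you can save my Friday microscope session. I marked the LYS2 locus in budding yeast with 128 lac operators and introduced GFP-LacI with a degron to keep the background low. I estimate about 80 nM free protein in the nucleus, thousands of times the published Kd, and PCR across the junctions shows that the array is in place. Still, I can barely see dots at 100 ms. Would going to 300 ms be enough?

Probably not, because your operators may be mostly empty. Degrading bound LacI acts as extra dissociation, multiplying the apparent Kd by 1 + kdeg/koff, so concentration and published affinity cannot guarantee occupancy. Dots can be over tenfold dimmer than with stable protein, and a tenfold loss needs about a hundredfold longer exposure when background shot noise dominates. Remove the degron and lower the background with a weak promoter. The size of the penalty is uncertain for other degrons, so image both versions identically and compare dots in cells with equal nuclear background.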